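A little Silwet, a wetting agent, boosts the signal when Agrobacterium carries reporter genes into cotton seedlings. It also turns up wound-responsive genes. A promoter that appears naturally active may therefore be answering, in part, to the inoculation.

Tissue broken into single cells for RNA sequencing has a related problem. Even on ice, the cells transcribe heat shock genes, inflating estimates of their ordinary expression. Both measurements include the specimen's reply to being prepared.

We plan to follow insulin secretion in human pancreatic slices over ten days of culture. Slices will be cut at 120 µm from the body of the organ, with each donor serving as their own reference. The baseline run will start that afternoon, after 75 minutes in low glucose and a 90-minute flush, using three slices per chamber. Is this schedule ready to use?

The reference is taken just after a physical insult. Recently disturbed cells tend to raise their defences and neglect their usual work. Cutting is our equivalent of inoculation or dissociation, but we measure the usual work, so the error runs downward. The donor will look weak, and day ten misleadingly well preserved.

Cutting temporarily lowers glucose-stimulated secretion, probably through stress, and these washes do not appear sufficient for recovery. Although the evidence is limited and the best interval unknown, amend the schedule.

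1. Rest slices for about 24 hours at 30 °C on coated, gas-permeable dishes to keep them oxygenated.
2. Allow at most three slices in 1 mL per 35 mm dish, with protease inhibitors, and renew the medium every 8–12 hours.
3. Wash and perifuse as planned, and use this next-day run as the baseline.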